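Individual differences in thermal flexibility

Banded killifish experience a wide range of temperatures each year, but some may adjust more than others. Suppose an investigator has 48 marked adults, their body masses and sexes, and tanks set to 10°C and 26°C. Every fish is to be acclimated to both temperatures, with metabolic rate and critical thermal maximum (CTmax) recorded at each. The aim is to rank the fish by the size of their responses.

Acclimate and measure every fish in the cold first, then allow about four weeks in the warm tanks. Measure metabolism before CTmax, and retest constant-temperature controls to track drift.

The reason is that thermal history appears to persist in one direction. A month after warm acclimation and testing, cold CTmax can remain roughly a degree too high and metabolism too low, whereas warm values show little sign of earlier cold. Counterbalancing therefore supplies no opposite error to cancel the bias. A degree is modest beside the average response, but it can rival the differences between fish and rearrange their ranks.

Where both orders are unavoidable, give cooled fish six to eight weeks. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging metabolism, and compare orders at each temperature with confidence intervals. Given a cold-only gap, estimate the mean response from first-period data. Rank fish within their own order.

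These untested safeguards derive from one species, so verify that cold values stabilize by sampling fresh spare fish with matching histories.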